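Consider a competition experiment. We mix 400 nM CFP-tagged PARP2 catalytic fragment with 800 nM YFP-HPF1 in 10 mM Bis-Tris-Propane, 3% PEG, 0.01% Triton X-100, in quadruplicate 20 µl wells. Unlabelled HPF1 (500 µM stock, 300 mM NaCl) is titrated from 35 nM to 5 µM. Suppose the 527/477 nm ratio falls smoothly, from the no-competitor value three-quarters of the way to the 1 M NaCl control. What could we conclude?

The 527/477 nm ratio reports energy transfer from CFP to YFP, and the 1 M NaCl control approximates the ratio with the complex dissociated. Because salt disrupts this interaction and the buffer has low ionic strength, salt arriving with the competitor deserves a calculation. Reaching 5 µM from a 500 µM stock is a hundredfold dilution, so the highest dose adds only 3 mM NaCl, and 1 µM competitor adds 0.6 mM. The buffer itself already contributes an ionic strength of roughly several millimolar or more, depending on pH. An extra 3 mM might weaken binding slightly, but it is very unlikely to produce three-quarters of the effect of 1 M. Matching the stock buffer across wells would remove even that small contribution.

The incomplete fall might suggest a nonspecific component that cannot be competed away. However, 5 µM is only about a sixfold excess over 800 nM YFP-HPF1, leaving about 14% of all HPF1 labelled. If both forms bind equally well, the specific signal should fall by roughly 86% when PARP2 starts saturated, and by roughly 70% for a dissociation constant of 1 µM, because some competitor then fills vacant sites. A 75% fall is therefore what ordinary competition could readily give, allowing for the ratio being only approximately linear in occupancy.

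The result supports the conclusion that unlabelled HPF1 competes with YFP-HPF1 for the PARP2 fragment. Most of the salt-sensitive signal thus reflects a reversible PARP2–HPF1 interaction, with little room for association driven by the fluorescent tags, and the assay can detect its disruption. The midpoint is an apparent IC50, probably around the low micromolar range. Converting it to an affinity would require a competitive binding fit that includes the labelled pair's affinity and the depletion of free protein.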